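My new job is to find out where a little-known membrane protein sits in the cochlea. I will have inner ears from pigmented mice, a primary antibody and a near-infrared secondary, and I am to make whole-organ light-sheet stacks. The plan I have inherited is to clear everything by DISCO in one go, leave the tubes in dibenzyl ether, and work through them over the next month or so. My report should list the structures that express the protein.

The entry I would be most likely to get wrong is the stria vascularis. In pigmented mice it nearly always turns fluorescent when stained, DISCO-cleared cochleae stay in dibenzyl ether past one to two weeks. The signal is nonspecific, falls mainly in far-red and near-infrared, and can beat the real label for brightness. With an unfamiliar protein, I would have no known pattern to warn me.

The biggest improvement is to avoid that storage. DISCO would be fine if I could finish imaging in a week. Since I need about a month, ethyl cinnamate suits me better, as staining and background can stay level in it for up to several weeks. It also gives more reliable labelling and cleaner contrast. I can accept slightly murkier tissue and some visible pigment.

After decalcifying and staining, I will work at room temperature through 20, 40, 60, 80 and 100% ethanol, an hour in each. Then comes fresh 100% ethanol overnight, followed by ethyl cinnamate for a night or more.

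I also need cochleae that follow the identical schedule with the primary left out. I will record them on day one, lock the settings, and record them again at each session. If their striae brighten, that added signal is not my protein. This matters all the more if imaging drags on beyond several weeks.

In the report I can safely write, "Ethyl cinnamate was used to avoid the nonspecific strial fluorescence that develops during storage in dibenzyl ether, probably as a result of prolonged solvent exposure." Writing that the solvent turns melanin into a fluorophore would go too far, since pigment-related autofluorescence and accumulated antibody dye are both candidates.

I will switch to ethyl cinnamate, and list the stria as labelled only if it clearly exceeds matched controls whose background has stayed flat.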